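A rule fitted to one class of things makes other classes seem more like it than they are. When aluminium strikes fluorinated liquids, scaling from one salt by exposed fluorine predicts a healthy yield of aluminium monofluoride from triflate salts. The real yield is far smaller, probably because other reactions intervene.

Similarly, experience with simple ring-on-thread molecules says that moving the ring shifts one NMR signal upfield. With a porphyrin tethered to the ring, it shifts downfield, probably owing to folding. In both cases, family resemblance conceals a difference that matters.

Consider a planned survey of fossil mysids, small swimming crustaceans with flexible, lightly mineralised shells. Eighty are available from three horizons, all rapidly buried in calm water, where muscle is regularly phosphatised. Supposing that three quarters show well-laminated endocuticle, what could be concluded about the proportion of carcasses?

Equating lamination with a carcass extends a lobster rule to another class, along with its assumption of substantial resorption before moulting. Lobsters correspond to the reference salt or simple ring. Should mysids resorb less, three quarters could be a serious overestimate.

No proportion follows yet. In thin-shelled fossil prawns, on slender evidence, moults can retain the same fine laminae as carcasses. Whether mysids do needs checking.

Identify carcasses by muscle, using visible and 365 nm light. Identify moults as well-exposed bodies lacking it, confirmed by spectra against local muscle and cuticle, with selective carapace loss as support. Then examine several of each. If both groups are laminated, discard that criterion and report the independent counts, including the indeterminate specimens.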